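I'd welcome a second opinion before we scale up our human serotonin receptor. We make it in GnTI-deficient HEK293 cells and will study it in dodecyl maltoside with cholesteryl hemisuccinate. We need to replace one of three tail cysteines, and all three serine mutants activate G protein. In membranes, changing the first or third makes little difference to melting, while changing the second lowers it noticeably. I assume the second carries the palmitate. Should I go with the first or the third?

Keep all three in the running. The melting drop does not tell you where palmitate sits. Your first or third mutant could have lost it and show the damage only in detergent, while the second could purify nearly as stable as wild type. That pattern comes from one receptor in a different detergent, so test it in yours.

Purify small batches of each mutant and wild type into your final buffer, with equal ligand and cholesteryl hemisuccinate. Hold them around 41 °C, shifting the temperature until wild type declines measurably, and ice aliquots at intervals. Subtract background from each activation reading, divide by the time-zero value, and choose from those curves.

Meanwhile, submit tryptic or chymotryptic digests of all four proteins for tandem mass spectrometry, looking for cysteine heavier by 238.23 Da. Request no reduction or alkylation, because reducing agents can strip palmitate. Even then, a real site can escape detection.

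Leave any acylated cysteine in place, and keep the short N-terminal glycans your cells make. Before scaling up, confirm that your choice stays active for the length and temperature of your experiment.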